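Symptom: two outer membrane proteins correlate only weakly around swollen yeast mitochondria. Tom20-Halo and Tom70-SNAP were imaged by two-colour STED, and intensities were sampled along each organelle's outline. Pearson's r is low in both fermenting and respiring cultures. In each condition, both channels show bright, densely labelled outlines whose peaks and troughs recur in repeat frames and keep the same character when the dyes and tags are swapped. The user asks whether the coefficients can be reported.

Yes, after the routine checks. A low coefficient is misleading when one protein is so scarce that STED reduces it to scattered dots. Its profile then largely reflects chance labelling and detection, which drags r towards zero. That situation calls for Halo and STED on the membrane marker, with the scarce partner recorded as a confocal GFP fusion.

Here, both outlines are densely labelled in both conditions. The recurring peaks show that photon noise is small. Repeat frames alone cannot exclude incomplete labelling, but the dense outlines and the tag swap address that concern. Moving either protein to confocal imaging would sacrifice useful resolution.

Keep two-colour STED and proceed as usual. Check channel registration, trace each outline, sample both intensities along it and calculate r per organelle. Compare the distribution with that from circularly shifted profiles, and report the intensities alongside it. Match organelle sizes between cultures, and examine contacts separately because unresolved neighbouring membranes can inflate r. If the values remain low, report weak co-distribution at the resolution achieved.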